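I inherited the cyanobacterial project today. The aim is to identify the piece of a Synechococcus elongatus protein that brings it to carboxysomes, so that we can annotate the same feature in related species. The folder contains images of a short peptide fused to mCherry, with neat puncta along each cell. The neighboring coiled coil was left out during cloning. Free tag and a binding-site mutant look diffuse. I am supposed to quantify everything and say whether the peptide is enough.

Most people would count the red puncta, point to the controls and write "sufficient." But I keep returning to that missing coiled coil. If it paired the peptide, mCherry might now be doing its job, since that supposed monomer seems to stick weakly to itself in bacteria. Neither control has a working peptide, so both would be diffuse regardless. The evidence is slim and I cannot assume it extends to cyanobacteria, but more counting will not settle it.

I need the peptide on monomeric superfolder GFP, V206K, and I must check that our stock does not still encode valine. Beside it I will build dimerizing V206A and N149Y versions, with identical linkers at the same end. I also want each tag alone and the full-length protein on V206K. Once blots show intact fusions at comparable levels, I will score the share of fluorescent cells with puncta, about 100 cells from each of three cultures.

If V206K works, the peptide needs no added dimerizer. If only the dimerizing fusions work, my annotation becomes "sufficient when dimerized." If only mCherry works, I will record unexplained tag dependence.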